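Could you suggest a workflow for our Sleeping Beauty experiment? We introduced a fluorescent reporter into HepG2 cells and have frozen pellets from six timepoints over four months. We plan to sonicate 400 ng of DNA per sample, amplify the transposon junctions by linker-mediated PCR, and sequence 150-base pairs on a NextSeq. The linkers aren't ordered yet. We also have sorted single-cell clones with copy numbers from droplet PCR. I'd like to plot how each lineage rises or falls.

Every read from a given insertion covers the same neighboring DNA. If your cells differ from the reference there, a 95% whole-read BLAT cutoff can reject almost all those reads at once. Even your biggest lineage could disappear, inflating the rest. Large clones also exhaust the possible shear lengths, so counting lengths understates them even after maximum-likelihood correction.

1. Order linkers with a unique molecular identifier (UMI), such as two random six-base blocks around a fixed anchor. Discard anchor mismatches and record the UMI before trimming.
2. Align pairs with BWA-MEM, applying no whole-read identity cutoff. This matters most, since no counting method can restore a discarded site.
3. Require an exact match for the first three genomic bases after the transposon and, conservatively, at least 60 aligned bases. Retain reads overlapping repeats only at high mapping quality, with the threshold set from controls.
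4. List ambiguous hits outside the clone fractions, since clustering them can create large false sites.
5. Merge positions within about seven bases, checking that the site count has leveled off at that window.
6. Divide each site's distinct UMIs by the sum across sites. Compute read and fragment fractions too. A leading site with a much lower fragment fraction suggests saturation, although fragments work well at around 1–10%.
7. Sequence your sorted clones, expecting k major sites near 1/k each for copy number k. Mix a single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%. Select settings by mean squared error, inspect every clone for dropout, and hold the settings constant across timepoints.

If you are tied to BLAT, compare 95%, 80% and no cutoff, loosening its internal threshold too, and inspect sites that jump. No setting is best everywhere.

Most clones tolerate strict filtering. Evidence for these failures is narrow, and reference divergence is the likely but unproven cause of dropout, so let your controls decide.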